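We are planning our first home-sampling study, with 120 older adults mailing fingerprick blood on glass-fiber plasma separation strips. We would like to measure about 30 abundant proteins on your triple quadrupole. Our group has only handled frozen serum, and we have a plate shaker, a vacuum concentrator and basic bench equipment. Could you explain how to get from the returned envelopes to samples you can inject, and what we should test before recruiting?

You would cut out a fixed part of the plasma zone, digest it with trypsin, add labeled standards and clean up the peptides. Abundant proteins need no depletion, and your main additions are a heated block, a centrifuge and solid-phase extraction supplies.

On arrival, log transit time, photograph each strip and flag underfilling or hemolysis. Store them sealed with desiccant at −80 °C, and let them warm before opening. Cut one piece from about 5 to 20 mm beyond the red-cell edge, staying within the plasma zone. The first 5 mm can yield much more protein even when it looks clean, and recovery declines gently after that, so keep the position consistent.

As a starting method, shake it for an hour in about 300 µL of 50 mM ammonium bicarbonate with 1% sodium deoxycholate, then spin down the fibers. Measure protein by BCA and take 50 µg. This evens out strip-wide differences in recovery, but also real differences in total protein between people, so keep the BCA values. Reduce with 10 mM DTT for 30 minutes at 60 °C, cool, and alkylate with 25 mM iodoacetamide for 30 minutes in the dark. Quench with DTT, then digest overnight at 37 °C with 2 µg trypsin.

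Add heavy peptides, ideally two per protein, acidify to 1% formic acid and spin out the deoxycholate. Desalt on C18, dry in your concentrator and redissolve in 100 µL of 2% acetonitrile with 0.1% formic acid. Randomize samples across plates, with blank strips and pooled plasma dried on strips in each.

Before recruiting, confirm that the cutting window suits your device by measuring protein in consecutive 5 mm sections from triplicate strips of at least two donors. Compare fingerprick strips with venous plasma from about 20 people, protein by protein, and aim for replicate strip CVs below 15 to 20%. Test different blood volumes and hematocrits, and simulate a week of mailing at room temperature and 37 °C, including humid conditions. Plasma volume is uncertain, so plan on relative results unless that comparison supports calibration. If you need absolute concentrations, consider a fixed-volume plasma device.

Above all, have 10 to 15 older adults collect and mail samples unaided, since underfilling is a likely failure. Include picture instructions, hand-warming advice, spare lancets and a second strip, and specify full drying before sealing with desiccant.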